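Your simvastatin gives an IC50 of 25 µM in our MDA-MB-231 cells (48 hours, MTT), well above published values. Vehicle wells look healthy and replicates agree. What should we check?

Check first whether the simvastatin was activated. It is normally supplied as the lactone prodrug, which converts variably in culture. In order, I'd look at the following.

1. The stock may be unactivated or degraded. Dissolve 4 mg of fresh powder in 100 µL ethanol, add 150 µL of 0.1 M NaOH and heat at 50°C for two hours. Adjust to pH 7.2 with HCl, make up to 1 mL (about 9.6 mM) and freeze aliquots.
2. The exposure may be too short or the cells too dense. Prenylated proteins take time to deplete, so seed 3,000 to 5,000 cells per well and treat for 72 hours.
3. Serum lipoproteins may be blunting the response. Match the published serum conditions, especially if they were low or lipid-depleted.
4. MTT may be overstating survival. Look for rounded cells and cross-check with crystal violet.

To separate these quickly, compare your current stock with fresh lactone and freshly activated drug at 0.03 to 30 µM, reading at 48 and 72 hours. Expect an IC50 in the low micromolar range or below. Include wells with 200 µM mevalonate, which should reverse on-target toxicity.

If the value stays high, test atorvastatin, which needs no activation. A normal response points to the simvastatin lot, while resistance to both calls for mycoplasma testing and fresh, authenticated cells.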